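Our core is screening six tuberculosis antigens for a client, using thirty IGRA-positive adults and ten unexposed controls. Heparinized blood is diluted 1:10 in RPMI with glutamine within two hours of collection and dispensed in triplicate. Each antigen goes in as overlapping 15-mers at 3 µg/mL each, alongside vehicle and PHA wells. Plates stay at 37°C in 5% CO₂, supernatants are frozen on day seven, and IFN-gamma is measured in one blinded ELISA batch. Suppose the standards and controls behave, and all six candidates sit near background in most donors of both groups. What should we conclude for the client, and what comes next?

The result would show that these pools elicited little IFN-gamma in this assay, but it would not yet show that infected people fail to recognize the antigens. Good standards validate the ELISA, and good PHA responses show that the cells were alive and able to secrete. However, PHA activates a large fraction of T cells regardless of specificity, so it can look excellent in a culture that misses rare memory cells responding to peptide.

Several explanations fit poorly. Two hours to setup is prompt, the diluted blood supplies its own plasma, and one blinded batch makes measurement drift unlikely. HLA restriction could explain scattered nonresponders, but hardly most of thirty donors across six overlapping pools. The concentration is also reasonable, and seven days suits diluted blood.

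The risk that remains is poor sensitivity to peptides in this format. A tenfold dilution leaves few specific T cells per well, and plasma peptidases may degrade free 15-mers before they drive much expansion, though results with peptides in week-long cultures differ between laboratories. The donors' IGRAs don't settle this, because those tests use undiluted blood or concentrated cells overnight. I can't say that the assay failed, since six weak candidates are quite plausible, but none of your wells distinguishes the two possibilities.

Tell the client that responses were not detected in most donors under these conditions, and that no candidate should be dropped yet. Then rebleed about eight IGRA-positive donors and three controls and repeat the same assay, adding an ESAT-6/CFP-10 15-mer pool at matched peptide and solvent concentrations. If that pool responds clearly in the positive donors while the candidates stay flat, report the six as poor IFN-gamma recall antigens in this population. If it is also flat, report the screen as uninformative and retest the candidates by PBMC ELISpot.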